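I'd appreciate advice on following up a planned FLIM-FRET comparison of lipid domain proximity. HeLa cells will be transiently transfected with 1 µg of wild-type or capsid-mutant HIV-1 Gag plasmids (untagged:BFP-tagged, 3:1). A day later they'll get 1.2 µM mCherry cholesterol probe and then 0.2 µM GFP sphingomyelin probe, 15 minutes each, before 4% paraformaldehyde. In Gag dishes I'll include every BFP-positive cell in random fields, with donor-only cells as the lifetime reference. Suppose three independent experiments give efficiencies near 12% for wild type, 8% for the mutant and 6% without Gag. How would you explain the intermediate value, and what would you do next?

I see the mutant adding two percentage points above baseline and wild type adding six, so about a third of the effect remains. That is plausible because a capsid mutation weakens lattice formation while leaving matrix to bind membrane and nucleocapsid to gather Gag on RNA.

Could expression alone explain it? Transient transfection varies widely between cells, but equal DNA, inclusion of every BFP-positive cell and three transfections should largely average that out. Assuming a roughly linear response, the mutant would need to be consistently threefold less abundant, which I have no reason to expect from a typical assembly mutation. Less mutant at the membrane is more plausible, but that is itself a consequence of weaker multimerisation.

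Next I consider what the labels and fixative do. Paraformaldehyde can shift GFP lifetime, but identically fixed donor-only cells account for that. BFP is barely excited at usual GFP wavelengths and is a poor acceptor for GFP. The probes could perturb lipids or obstruct each other, but their doses and order are shared, so these are unlikely to create the ranking.

The mCherry probe also sets acceptor density, so more accessible cholesterol could raise FRET without domains moving together. Explaining the whole rise would take roughly twice the bound acceptor, which would be obvious in mCherry images.

I would read 8% as a probable partial effect, with residual membrane binding and small oligomers bringing the probes somewhat closer and full capsid-driven assembly doing more. Next I would compare a non-myristoylated G2A variant, which should return to about 6%, with a combined capsid and nucleocapsid mutant, recording membrane BFP and mCherry intensity alongside lifetime. If the double mutant falls to baseline at comparable membrane levels, residual oligomerisation explains the intermediate value. If it stays near 8%, membrane binding alone is probably enough.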